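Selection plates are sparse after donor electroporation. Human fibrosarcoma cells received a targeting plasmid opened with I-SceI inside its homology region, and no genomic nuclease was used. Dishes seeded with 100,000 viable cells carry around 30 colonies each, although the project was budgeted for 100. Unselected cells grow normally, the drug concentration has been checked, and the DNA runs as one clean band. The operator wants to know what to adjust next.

Blaming the pulse or simply tripling the cells would overlook the digest. A clean band says nothing about how linear DNA fares during delivery. In these cells, pre-cutting can reduce colony yield by roughly two thirds, and extra cells may only supply more random integrants.

Repeat the electroporation with intact donor, using 10 micrograms plus about 13 micrograms of a plasmid encoding nuclear-localized I-SceI in 0.8 mL. Run digested donor and uncut donor without nuclease alongside it, topping both up with empty vector. These controls matter because the evidence comes from one system, and some of the benefit could reflect extra DNA.

For each condition, select at several densities and seed about 500 cells without drug. Multiply cells plated under selection by the unselected plating efficiency, then divide resistant colonies by that number. Around 0.001 is a reasonable expectation for intracellular cleavage.

Before scaling up, make sure the cut is about 1 kb from the edit, since closer changes are often lost. Accept clones only after confirming both junctions, loss of the unmodified locus product and the edit itself.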